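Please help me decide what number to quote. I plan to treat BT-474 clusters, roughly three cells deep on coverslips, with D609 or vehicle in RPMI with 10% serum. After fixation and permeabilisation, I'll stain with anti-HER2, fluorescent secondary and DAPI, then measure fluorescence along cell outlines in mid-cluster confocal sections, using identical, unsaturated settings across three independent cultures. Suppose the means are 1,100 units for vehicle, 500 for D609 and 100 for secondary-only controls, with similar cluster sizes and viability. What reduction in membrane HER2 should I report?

Report a reduction of about 60% in membrane-associated HER2 immunofluorescence with D609 relative to vehicle.

The secondary-only signal is background present in both groups, so subtract it first. Vehicle becomes 1,100 − 100 = 1,000 units, and D609 becomes 500 − 100 = 400 units. Treated cells retain 40% of the control signal, which is a 60% reduction. Using the raw means would give about 55% and understate the change.

With clusters, it is natural to wonder whether antibody reaches the middle. Here they are only about three cells deep and have been permeabilised, so a mid-cluster section lies just a cell or two from the antibody solution, roughly 15 to 30 µm. Ordinary staining incubations should cover that distance. The clusters are also similar in size in both groups, so a modest proportional loss of staining with depth would largely cancel in the ratio. To manufacture a 60% drop, access would have to be much worse in the treated clusters, and nothing described suggests that. Identical, unsaturated settings make the intensities comparable, and similar viability argues against loss of signal from dying cells.

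Calculate the background-corrected percentage separately for each of the three cultures, then give the mean and standard deviation with n = 3, since cells within a culture are not independent replicates. Use the term “membrane-associated” because an outline measurement in permeabilised cells includes HER2 at and immediately beneath the plasma membrane.

A suitable sentence would be: “D609 reduced background-corrected, membrane-associated HER2 immunofluorescence in BT-474 cells by approximately 60% relative to vehicle (three independent cultures).”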